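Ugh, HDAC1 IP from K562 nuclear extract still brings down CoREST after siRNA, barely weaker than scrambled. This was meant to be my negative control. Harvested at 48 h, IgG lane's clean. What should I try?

Most likely there's still enough HDAC1 left to saturate your antibody. HDAC1 is abundant and fairly stable, so 48 h is early, and even a decent knockdown can give an almost unchanged IP. Blot HDAC1 and CoREST in the inputs, eluates and any saved flow-throughs, with a 100%, 50% and 25% dilution series of the scrambled input. Then go by the result:

1. If input HDAC1 has barely dropped, fix the knockdown. K562 cells take up lipid reagents poorly, so electroporate or nucleofect, starting around 100 to 300 nM siRNA, and harvest at 72 to 96 h, with a second round at 48 h if needed. Try two independent siRNAs and aim for at least 80% protein loss. Checking mRNA at 24 to 48 h separates poor silencing from slow protein turnover.

2. If input HDAC1 is down but the eluates contain similar amounts, the antibody is limiting. CoREST is simply following the bait, as a real partner should. Use three to five times less extract with the same amount of antibody, so that the scrambled flow-through is mostly cleared of HDAC1, and compare unsaturated exposures.

3. If HDAC1 is well down in the eluate but CoREST persists, suspect antibody cross-reactivity with HDAC2. It's very similar, also binds CoREST and often rises when HDAC1 falls. Switch to a knockout-validated antibody against the divergent HDAC1 C terminus. Finding HDAC2 in the eluate won't prove cross-reactivity, because the two normally share complexes.

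Your clean IgG lane argues against CoREST sticking to the beads, so I wouldn't spend time on harsher washes. HDAC1 binding to CoREST is also well established, and a partial knockdown should only be expected to weaken the band.

If you need a truly blank lane, make an HDAC1 CRISPR knockout, which is usually tolerated while HDAC2 is intact. If you only need to support specificity, a second HDAC1 antibody and a reciprocal CoREST IP will get you there sooner.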